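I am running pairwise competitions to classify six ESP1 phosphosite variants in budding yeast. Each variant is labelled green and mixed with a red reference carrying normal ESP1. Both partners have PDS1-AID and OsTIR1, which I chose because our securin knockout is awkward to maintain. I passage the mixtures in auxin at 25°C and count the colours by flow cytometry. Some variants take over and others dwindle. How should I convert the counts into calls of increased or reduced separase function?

Your winners may have the weakest separase. The degron is no substitute for your knockout, because it can leave some securin behind and make overactive separase the burden on fitness. One more competition will tell you whether that applies.

1. Compete green degron cells carrying a centromeric wild-type ESP1 plasmid against red degron cells carrying empty vector. Maintain selection, include a vector-versus-vector mixture, and swap colours.
2. Run these and your variants with and without auxin, choosing a dose at which the reference struggles but still divides.
3. For each mixture, fit ln(test count/reference count) against time. Subtract the untreated slope from the auxin slope.
4. Look at the extra-ESP1 score first. If it falls clearly below the vector control, call positive-scoring variants less active and negative-scoring variants more active. If it lies above, those calls are invalid. If it is indistinguishable, report fitness only.

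Do not use knockout fitness as a tiebreaker, since variants of either kind can lower it. Experience with this readout is narrow, so recalibrate if you change the degron, background or temperature.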